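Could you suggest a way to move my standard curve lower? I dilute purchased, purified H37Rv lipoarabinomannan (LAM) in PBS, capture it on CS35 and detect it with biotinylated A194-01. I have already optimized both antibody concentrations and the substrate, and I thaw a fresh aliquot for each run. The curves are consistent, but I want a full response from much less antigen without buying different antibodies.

I would strip the LAM's esters with mild base. Succinate probably blocks many arabinan ends that your antibodies recognize, which further reagent tuning cannot fix. Add one volume of 0.5 N NaOH, start with two hours at 37 °C, neutralize and desalt. Run it against a mock-treated aliquot, matched for carbohydrate, and look for saturation at roughly eight to ten times lower concentration. Make that comparison in your sandwich. Base also removes the anchor's fatty acids, so direct coating would make the treatment look harmful, whereas CS35 captures LAM by its sugars.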